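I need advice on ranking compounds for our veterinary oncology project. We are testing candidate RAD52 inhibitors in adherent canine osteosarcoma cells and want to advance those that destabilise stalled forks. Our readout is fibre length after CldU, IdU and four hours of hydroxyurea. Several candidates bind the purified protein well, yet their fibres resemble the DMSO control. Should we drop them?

Ranking by directly spread fibres can discard active compounds, because a tract degraded on just one strand still stains along the other. Remove that survivor with S1 nuclease before deciding.

Set up vehicle and each candidate with and without 50 µM mirin, plus unstalled controls, all in paired dishes. Extract for 5–10 minutes with 0.5% Triton X-100 in 300 mM sucrose, 100 mM NaCl, 3 mM MgCl₂ and 10 mM MOPS pH 7. Rinse in PBS, then digestion buffer (50 mM NaCl, 30 mM sodium acetate, 10 mM zinc acetate, 5% glycerol, pH 4.6). Give one dish 20 U/mL S1 and its partner buffer only, for 30 minutes at 37°C. Rinse in buffer and then PBS with 0.1% BSA, scrape, pellet, lyse and spread.

Advance candidates whose digested IdU tracts are shorter than digested vehicle tracts and recover with mirin. Since daughter-strand gaps and resected breaks can mislead, verify nascent-strand exposure by native IdU staining and choose a time before breaks appear using neutral comets. Fibre evidence rests on one inhibitor in one line, so pilot a single candidate first.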